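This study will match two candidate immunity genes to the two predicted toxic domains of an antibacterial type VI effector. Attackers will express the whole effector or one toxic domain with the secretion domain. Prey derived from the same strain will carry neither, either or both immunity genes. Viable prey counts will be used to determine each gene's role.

We will assign a pair wherever just one gene blocks a truncation. Absent killing will not count as inactivity, because a working Aeromonas domain is known to spare nonimmune kin. Any such domain will be checked for secretion and expressed in a second species, with periplasmic targeting for wall enzymes. If it is toxic, mapping will be repeated in that species under stronger induction, using an attacker whose other antibacterial effectors have been deleted to prevent masking. If it is not, we will check expression and report its activity as undetermined.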